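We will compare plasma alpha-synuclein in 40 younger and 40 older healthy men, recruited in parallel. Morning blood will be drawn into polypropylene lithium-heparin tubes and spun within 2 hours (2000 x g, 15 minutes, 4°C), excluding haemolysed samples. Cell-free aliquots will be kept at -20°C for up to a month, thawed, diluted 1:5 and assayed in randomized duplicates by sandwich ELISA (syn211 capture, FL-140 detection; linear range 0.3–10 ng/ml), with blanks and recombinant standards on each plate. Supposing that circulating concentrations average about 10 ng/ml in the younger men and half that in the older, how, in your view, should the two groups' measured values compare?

After the 1:5 dilution, your expected averages become about 2 and 1 ng/ml. Both lie comfortably within the linear range, so the question is whether handling could distort their ratio.

Alpha-synuclein could degrade, aggregate or stick to tubes before assay. However, 10 ng/ml is only about 0.7 nM, far below the micromolar concentrations at which it readily aggregates, even with heparin present. Abundant plasma proteins compete for the polypropylene surface, and two hours before spinning, a month frozen and one thaw are mild treatment. Any modest proportional loss should also affect both groups alike. To erase the difference, the younger men's samples would have to lose half their protein while the older men's lost none, and nothing here suggests that.

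Release from blood cells deserves more attention, because red cells hold most of the alpha-synuclein in blood and platelets contain some too. Slight, invisible haemolysis could raise individual readings and compress the ratio. But you are excluding haemolysed samples and preparing cell-free plasma identically in parallel groups, so I would expect some scatter rather than enough extra protein specifically in the older men to close a 5 ng/ml gap.

The older men should therefore measure about half as high as the younger men, roughly 5 versus 10 ng/ml after correcting for dilution. Individual values may overlap, and absolute recovery may differ somewhat from the recombinant standards, but the plan should show the difference as it stands.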